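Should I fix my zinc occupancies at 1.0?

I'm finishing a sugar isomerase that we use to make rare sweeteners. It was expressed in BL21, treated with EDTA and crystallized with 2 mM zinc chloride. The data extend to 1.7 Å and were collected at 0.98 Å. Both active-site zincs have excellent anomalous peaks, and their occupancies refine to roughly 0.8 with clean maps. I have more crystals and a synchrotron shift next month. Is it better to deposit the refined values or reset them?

Establish that the atoms are zinc before doing either. They may be, but 0.8 is also what you get by fitting zinc's 28 electrons to manganese's 23. Metal acquired in the host can withstand EDTA and stay put in a zinc-containing drop. There is too little evidence to give you odds. Your peaks cannot decide it, since manganese also scatters anomalously at 0.98 Å. Use your shift as follows.

1. Back-soak a crystal in zinc-free mother liquor so that the surrounding solution does not dominate, and take an X-ray fluorescence spectrum. Look at 5.90 keV for manganese and 8.64 keV for zinc, and note any other lines.

2. Collect datasets at 0.98 and 1.305 Å from the same crystal, without merging Friedel mates. This is the essential part, because crossing zinc's edge at 1.283 Å removes most of its signal.

3. Make two anomalous difference maps, phased from your refined model and cut at the same resolution.

4. For each site, divide the height at 1.305 Å by that at 0.98 Å. Zinc's f″ drops from about 2.5 to 0.5 electrons, predicting 0.2. Manganese's climbs from about 1.3 to 2.1, predicting 1.6. An intermediate value may mean a shared site. Calibrate against any visible sulfur peaks, whose true signal rises about 1.7-fold.

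5. Read the ratios together with the spectrum. Growth argues against zinc but also fits iron, cobalt, nickel or copper. If several candidates remain, bracket their edges too. Manganese's is at 1.896 Å.

6. Refine with the supported element's scattering factors and distances, about 2.15–2.2 Å for Mn–O or 2.0–2.1 Å for Zn–O. Aim for flat residual density and B-factors close to the ligands'. Free each occupancy separately if necessary, especially if a chelator such as citrate is present.

Should the shift fall through, compare your existing metal and sulfur peaks, request elemental analysis of the protein, and label the assignment provisional. This approach cannot identify magnesium, whose signal is too weak, and it won't establish which metal the enzyme uses in its native cell.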